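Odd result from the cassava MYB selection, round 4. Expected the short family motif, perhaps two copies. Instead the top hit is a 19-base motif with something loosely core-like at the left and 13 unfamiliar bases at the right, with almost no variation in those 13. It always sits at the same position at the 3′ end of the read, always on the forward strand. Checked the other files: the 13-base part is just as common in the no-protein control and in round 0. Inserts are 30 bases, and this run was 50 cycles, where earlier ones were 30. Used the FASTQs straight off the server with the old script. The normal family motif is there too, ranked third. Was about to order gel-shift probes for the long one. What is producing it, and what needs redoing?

The 13 fixed bases are almost certainly your library's 3′ constant flank or adapter. A 50-cycle run reads 20 bases past a 30-base insert, and the old script probably never needed to trim them. That explains the fixed position, single strand and presence in both controls. The core-like left end is probably real or partial MYB sites near the junction, aligned against the constant sequence. Hold off on the long probes.

To confirm, compare the 13 bases with your library oligo and adapters in both orientations, and plot base composition per cycle in round 0. It should become nearly fixed at cycle 31.

Only the analysis needs redoing. Trim the constant sequence from every round and control with cutadapt, keep inserts of exactly 30 bases, and check for heavily duplicated reads. Then rerun motif discovery with trimmed round 0 as background. The family motif should move to the top, rise across rounds and stay flat without protein. Revisit the two-copy question then, looking for a preferred spacing and orientation.

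If cores still pile up at the 3′ end, the flank may be completing a binding site, so build your matrix from sites lying wholly within the insert. Base the gel-shift probes on that matrix, with a core mutant as control, and add a read-length check to the script.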